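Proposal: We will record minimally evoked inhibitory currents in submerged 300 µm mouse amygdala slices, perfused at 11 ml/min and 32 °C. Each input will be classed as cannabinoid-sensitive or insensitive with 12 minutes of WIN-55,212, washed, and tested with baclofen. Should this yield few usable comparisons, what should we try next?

Review: A yes-or-no test here gets an exposure long enough for a full measurement, and another test must follow it. Fat-soluble compounds leave tissue slowly after such exposures, probably because they accumulate. Lingering WIN would depress the baclofen baseline, costing you the very inputs that respond to cannabinoids.

Try a shorter exposure, since classification needs no plateau. In juvenile rat CA1, 1 µM WIN for 2 minutes at your flow and temperature lowers sensitive inputs by about 40%, and they recover in roughly 5 minutes without an antagonist. The evidence is limited and may not transfer to amygdala, so pilot that pulse. You should see a dip in the averaged responses, followed by a stable return to baseline. If you do, add baclofen after recovery. If recovery fails, give baclofen first and WIN last.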